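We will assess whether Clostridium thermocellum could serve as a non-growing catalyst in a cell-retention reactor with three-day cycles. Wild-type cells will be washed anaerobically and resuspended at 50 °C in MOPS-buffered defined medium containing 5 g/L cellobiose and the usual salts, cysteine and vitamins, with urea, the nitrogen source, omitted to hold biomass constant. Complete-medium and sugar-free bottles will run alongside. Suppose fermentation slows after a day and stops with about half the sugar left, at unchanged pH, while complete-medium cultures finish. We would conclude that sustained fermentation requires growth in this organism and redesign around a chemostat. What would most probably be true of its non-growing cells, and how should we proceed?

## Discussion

What could stop these bottles? The pH is unchanged and sugar remains. Products from about 2.5 g/L cellobiose should be too dilute to inhibit, and the complete cultures tolerate more. Those cultures also clear the temperature and buffer. Could starved cells lose enzymes or sporulate? They could, but first I want to know whether omitting urea changes anything except growth.

What does urea supply? It yields ammonium, which is also an enzyme activator. That matters here because C. thermocellum lacks a conventional pyruvate kinase. It converts phosphoenolpyruvate to pyruvate through pyruvate phosphate dikinase or through the malate shunt. Ammonium strongly activates both the dikinase and the shunt's malic enzyme. Washing the cells and withholding urea could therefore throttle both routes at once.

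Would that fit a stall after a day? I think so. Residual ammonium could sustain flux until it is assimilated or leaks away. Cysteine might release some, but I would not count on enough. Do the controls separate this from a need for growth? No, because complete medium restores growth and ammonium together.

How would I separate them? I would split stalled cells and block protein synthesis with thiamphenicol, at a dose confirmed to hold biomass constant. One half gets a few millimolar ammonium chloride, and the other gets matched sodium chloride. I would do this as soon as the rate falls, before the cells deteriorate. Prompt fermentation with ammonium alone would show that growth is unnecessary for that flux.

My expectation is that non-growing cells can keep fermenting if they have ammonium, and that your stall would largely reflect how you stopped growth. I consider that more likely than not, though three days of activity remains unproven. Hold off on the chemostat and run the rescue. If it works, test full cycles with ammonium present and growth arrested another way.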